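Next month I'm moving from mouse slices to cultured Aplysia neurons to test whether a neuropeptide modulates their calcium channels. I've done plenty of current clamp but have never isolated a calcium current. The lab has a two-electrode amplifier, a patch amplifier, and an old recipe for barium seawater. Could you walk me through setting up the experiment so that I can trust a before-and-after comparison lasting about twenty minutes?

I'd use two-electrode voltage clamp in barium seawater. Sharp electrodes handle these large cells well and avoid the washout that makes calcium currents run down in whole-cell recording. Patch only if your cells are small, preferably with perforated patch. Use one identified cell type after one or two days in culture, before long neurites spoil the clamp.

Compare the old recipe with this starting point, in mM: 460 TEA chloride, 10 barium chloride, 55 magnesium chloride, 10 cesium chloride and 10 HEPES, at pH 7.6 to 7.8 and matched to your medium's osmolality, roughly 1,000 mOsm. Replacing sodium with TEA removes sodium current and most potassium current. Leave out sulfate, which precipitates barium.

Fill electrodes of about 5 to 15 megohms with 3 M KCl, or cesium chloride if outward current persists. Use an agar bridge, a shallow bath and a grounded shield between the electrodes. Impale in normal seawater, switch to barium, and raise the gain until the recorded voltage step is square. From -60 mV, run a current-voltage series, then step to the peak, usually 0 to +20 mV, for 100 ms every 30 seconds, with P/4 leak subtraction. Notches or delayed, abrupt activation mean poor clamp.

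Once the current settles, record five minutes of baseline, five of peptide and ten of wash at constant flow. Try 1 µM peptide, freshly diluted in low-binding tubes. Finish with another current-voltage series, then 0.5 to 1 mM cadmium to confirm the current's identity.

Interleaved vehicle cells on the same schedule are what make the comparison trustworthy, since peptides can wash out slowly and inhibition resembles rundown. Set exclusions beforehand, such as baseline drift above 10% or steadily rising leak. In a few cells, apply peptide during cadmium block, because Aplysia peptides often modulate potassium channels, and less outward current can pass for more inward current.

If the baseline shrinks with each pulse despite longer rests, try calcium, since barium itself occasionally causes this in snail neurons. If only barium declines, stay with calcium or try 50 ms at -200 mV immediately before every step in all groups. That may not work in Aplysia, so check that the peaks level out without added leak.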